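CD4 antibodies are used to strip helper T cells from spleen preparations while leaving B cells untouched. That works in mice, but most marginal zone B cells in rats also carry CD4, so the same step is expected to throw many away. An exclusion rule taken into new territory can remove the very material being sought.

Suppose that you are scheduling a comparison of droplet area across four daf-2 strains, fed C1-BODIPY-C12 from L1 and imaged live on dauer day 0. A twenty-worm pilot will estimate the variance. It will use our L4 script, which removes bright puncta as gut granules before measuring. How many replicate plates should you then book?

That calculation rests on a filter imported from another stage, and a filter removes everything that meets its criterion, intended or not. Brightness acts as CD4 does, and droplets are the lost B cells. The pilot would underestimate droplet area and give the variance of a remnant, which more plates cannot repair.

The bright objects are gut granules in late non-dauer larvae, but predominantly lipid droplets in day 0 daf-2 dauers. Settle their identity before choosing a sample size.

1. Allow time to obtain daf-2; glo-4 worms, which lack gut granules.
2. Image them beside daf-2, about 48 hours after shifting L1s to 25°C, with matched dye and settings.
3. If the bright pattern persists, run the pilot with those objects included. Otherwise, use fixed staining.
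4. Calculate replicates from that pilot, keeping the imaging time equal across strains.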